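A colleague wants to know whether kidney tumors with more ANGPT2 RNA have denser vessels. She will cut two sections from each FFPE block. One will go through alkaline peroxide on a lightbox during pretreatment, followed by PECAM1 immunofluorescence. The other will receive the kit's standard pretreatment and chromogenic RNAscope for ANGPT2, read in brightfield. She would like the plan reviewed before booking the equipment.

The order is sound. Early bleaching is a concern when the same section will later be hybridized with RNAscope probes, where it worsens staining, going by anecdote alone. That is the reason to delay it until after AMP3 in a fluorescent run.

Here the bleached section receives only antibody staining. The RNA is measured on a separate section that never enters the alkaline bath, and autofluorescence does not affect its brightfield readout. Bleaching also precedes the fluorescent antibody, as it should to spare the dye. She should go ahead as planned.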